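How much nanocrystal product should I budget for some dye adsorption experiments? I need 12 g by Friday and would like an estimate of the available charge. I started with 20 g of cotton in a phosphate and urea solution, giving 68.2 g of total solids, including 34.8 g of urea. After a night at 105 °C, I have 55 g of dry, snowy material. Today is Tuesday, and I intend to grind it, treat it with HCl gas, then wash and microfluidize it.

A good preparation gives roughly 70% yield, or about 14 g for you, with charge around 1.9 mmol/g. However, gassing it today could leave you with nothing usable. Cellulose that still carries residues from an unfinished urea cure turns black in HCl within moments, and the damage is permanent.

Your balance shows the problem. The finished weight should be near total solids minus urea, which is 68.2 − 34.8 = 33.4 g, plus a little retained ammonia. You are about 20 g above that.

Return the tray to a vented oven at 105 °C and weigh it several times daily. Wait through both the steady fall and the slower tail, when urea's labile products decompose. Stop once the readings barely change, probably on Thursday. Raising the temperature would save time but degrade more cellulose.

Then grind it, let it pick up about 6% moisture and gas a spoonful first, since nobody has established a safe residue level. Cure longer if that blackens. Before calculating dye doses, measure your actual charge and check it against phosphorus analysis.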